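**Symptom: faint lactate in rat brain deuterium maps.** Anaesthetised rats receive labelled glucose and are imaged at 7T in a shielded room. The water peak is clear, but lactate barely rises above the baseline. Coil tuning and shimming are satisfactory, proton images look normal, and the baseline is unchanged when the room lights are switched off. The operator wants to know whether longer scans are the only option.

**Action:** Test the lighting at its circuit breaker, which may be in the technical room. Drivers can stay powered behind dark lamps, adding noise near 46 MHz in both switch positions.

Have facilities confirm that you may isolate the circuit and that safety systems and animal monitoring stay available. With a phantom loaded, the RF door shut and receiver settings fixed, repeatedly record noise without transmitting: lights on, switched off and breaker off. Judge both other states against breaker off. The benefit depends on the room, but unless the switch proves equally quiet, scan with the breaker off.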